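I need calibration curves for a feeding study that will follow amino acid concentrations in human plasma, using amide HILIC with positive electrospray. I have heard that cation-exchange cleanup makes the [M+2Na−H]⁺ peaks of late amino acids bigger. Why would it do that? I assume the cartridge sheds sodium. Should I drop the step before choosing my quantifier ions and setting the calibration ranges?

Keep the step. Most amino acids eluting after sodium do give larger [M+2Na−H]⁺ areas, but the sodium cluster peak falls more than tenfold, so the extract is losing sodium overall. Adducts of early-eluting phenylalanine, leucine and tryptophan fall too, while valine's shows no clear change.

The sodium band suppresses ionization, at worst almost completely, and cleanup relieves that. Why the late adducts rise is less settled. Probably the relief outweighs the reduced sodium supply, though easier redissolution from a less salty residue may contribute. You can set up the assay without resolving this.

1. Mix 100 µL of plasma with 300 µL of cold acetonitrile and centrifuge.
2. Condition a 30 mg Oasis MCX cartridge with methanol and water. Apply the supernatant and retain what runs through.
3. Elute with 500 µL of methanol followed by 500 µL of 1:1 methanol:water, with 0.0125% ammonium hydroxide in both.
4. Combine all three fractions, dry them, and reconstitute in 100 µL of 90% acetonitrile. Process a blank as well, since the cartridge contributes early-eluting plasticizers.
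5. Read sodium removal from the sodium formate band at m/z 226.95, against a precipitated aliquot of the same plasma. Amino acid adducts would give you the wrong verdict.
6. Compare absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately for each target. Most protonated signals improve, chiefly near the sodium and potassium bands, some by roughly two- to sixfold. Arginine can lose about half, so assign it to the precipitated extract.
7. Spike eight levels spanning the concentrations you expect and take them through the preparation. Sodium adduct responses can saturate, so require at least five levels to fall within ±15% of nominal, allowing for the endogenous amount.

For each target that gains, use the cleaned extract and quantify on the ion that gives the best signal while passing that linearity test, within its passing range.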